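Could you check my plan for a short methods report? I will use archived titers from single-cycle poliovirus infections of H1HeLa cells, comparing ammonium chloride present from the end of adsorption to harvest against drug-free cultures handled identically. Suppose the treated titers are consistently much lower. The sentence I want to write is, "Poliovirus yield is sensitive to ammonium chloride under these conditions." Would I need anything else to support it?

Compare each treated titer with its matched control and report the reduction, with its variation across replicates. That directly supports your sentence.

A second addition time matters when continuous treatment leaves yield normal. Enterovirus D68 in these cells reaches normal yield with 20 mM ammonium chloride present from the end of adsorption, yet loses much of its titer when that dose starts at three hours. With poliovirus, continuous treatment does lower yield, and you claim only sensitivity, so there is no negative result to misread. State the dose and schedule, and keep the sentence.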